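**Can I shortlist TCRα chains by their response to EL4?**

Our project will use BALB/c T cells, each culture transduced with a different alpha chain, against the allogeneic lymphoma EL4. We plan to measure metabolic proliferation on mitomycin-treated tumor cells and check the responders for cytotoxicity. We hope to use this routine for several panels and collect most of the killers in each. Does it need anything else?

**Best answer**

Test the rejects from your first panel before you trust the routine. With C57BL/6 T cells against P815, this kind of screen loses about half of the killing chains, which pass when splenocytes of the tumor's haplotype are the stimulators. Whether your pairing behaves the same way is unknown.

Take all or nearly all rejected chains and culture 600,000 T cells with 300,000 untreated fluorescent EL4 cells in 2 mL for 24 hours. Count dead targets with 75 µM propidium iodide. Include a known killer, vector-only cells and a syngeneic tumor such as A20. This reveals whether you are missing killers, though it won't tell you why.

If no reject kills and the known killer works, keep your tumor-only screen. If some kill specifically, add C57BL/6 splenocytes, which are H-2b like EL4, as a parallel stimulator. Advance chains that pass either assay and let cytotoxicity decide. If those splenocytes lack the target antigen, screen directly for killing instead.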